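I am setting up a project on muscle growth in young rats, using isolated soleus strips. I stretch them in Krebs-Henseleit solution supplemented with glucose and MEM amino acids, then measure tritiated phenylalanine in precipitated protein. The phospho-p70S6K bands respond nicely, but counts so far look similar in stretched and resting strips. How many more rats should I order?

Most people would increase the group size, trusting the bands as proof that the preparation works. Test the medium first. In mouse extensor digitorum longus, your kind of buffer can permit mTOR activation while concealing the synthesis response, whereas high-glucose DMEM supports both. That knowledge rests on a single laboratory's work, and rat soleus needs its own check.

Run a pilot with resting and stretched strips in both your buffer and DMEM containing 25 mM glucose. As a starting point, preincubate for 30 minutes and stretch intermittently by 15% for 90, changing the oxygenated baths every half hour. Determine optimal length for your own strips.

Label for the final 30 minutes with 10 µCi/mL ³H-phenylalanine at 2.7 mM total phenylalanine. Synthesis equals protein cpm/mg divided by (medium cpm/nmol × 0.5 hours). Repeat the blots in each medium.

Choose the bath by whether stretch raises incorporation, and base your order on that effect and its variance. Do not count on simply adding leucine, since DMEM's decisive component has not been identified.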